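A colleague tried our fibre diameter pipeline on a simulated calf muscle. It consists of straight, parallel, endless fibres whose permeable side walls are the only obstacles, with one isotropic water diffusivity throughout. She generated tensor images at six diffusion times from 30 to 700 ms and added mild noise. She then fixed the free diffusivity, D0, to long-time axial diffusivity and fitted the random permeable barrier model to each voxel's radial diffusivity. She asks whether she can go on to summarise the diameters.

Her choice of D0 is sound. Fixing it to axial diffusivity causes trouble when the axial value exceeds the free diffusivity governing motion across the fibres, as it appears to in living leg muscle. The fit then explains the excess as extra restriction, giving diameters that are too small and permeabilities that are too large.

Here, water has the same intrinsic diffusivity in every direction, and nothing obstructs it along the fibres. Axial diffusivity therefore equals D0, apart from noise. Scaling it down would introduce an error and inflate the diameters. She should keep it as it is and finish in the ordinary way.

1. Average axial diffusivity over the simulated muscle at times above 50 ms, and use that mean directly as D0.
2. Calculate radial diffusivity in each voxel, at each time, as the mean of the two smaller tensor eigenvalues.
3. Fit those curves for the membrane time scale τ and membrane density ζ, holding D0 fixed. Any search limits should comfortably cover the simulated geometry and wall properties.
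4. Convert the parameters to diameter with a = 2√(D0·τ)/ζ. With D0 in µm²/ms and τ in ms, the result is in µm.
5. Inspect the residuals and look for voxels that have stopped at a search limit. Some scatter is expected, since different pairs of τ and ζ produce very similar curves.
6. Report the median diameter and interquartile range, with a fit to the region-averaged curve as a less noisy cross-check.
7. Compare the estimates with the geometry she built. That known answer is the proper test of accuracy, since merely falling in a realistic range says little.

Her existing work already covers the first three steps, so she can proceed to the conversion, checks and summary without refitting.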